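A sugar chemist would naturally assume that a chain untouched by a galactose-removing enzyme has no galactose at its tip. Zebrafish eggs defy that expectation. Their chains can end in two linked galactoses, an arrangement that the standard bovine enzyme leaves alone.

Structural biologists have their own trusted sign, an X-ray peak that announces peptide β-sheets. Certain fibrils contain the sheets without producing the peak, possibly because their strands pack at a slant. In both fields, a test learned on the familiar arrangement overlooks another.

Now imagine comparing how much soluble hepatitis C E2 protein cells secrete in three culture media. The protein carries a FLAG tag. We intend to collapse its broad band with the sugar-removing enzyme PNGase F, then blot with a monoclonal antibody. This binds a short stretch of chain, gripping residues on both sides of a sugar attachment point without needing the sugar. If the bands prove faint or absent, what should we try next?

Tidying the sample also remodels the landmark used to find it, and a remodelled landmark may go unnoticed. Digested E2 could resemble the capped sugar or the peakless fibril, plentiful but unseen. We might blame poor secretion, or digest for longer to uncover more protein.

Yet PNGase F can itself wipe out detection when an antibody's binding site spans a sugar attachment point. It changes the anchoring asparagine into charged aspartate, which may disturb neighbouring contacts, though the evidence is slim and that explanation untested. Next, run untreated and digested samples side by side, including EndoH, an enzyme that leaves the asparagine intact and may leave the protein detectable. Stain for protein and probe a second blot for FLAG. If the tag shows bands where the monoclonal shows none, use the tag to compare the media.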